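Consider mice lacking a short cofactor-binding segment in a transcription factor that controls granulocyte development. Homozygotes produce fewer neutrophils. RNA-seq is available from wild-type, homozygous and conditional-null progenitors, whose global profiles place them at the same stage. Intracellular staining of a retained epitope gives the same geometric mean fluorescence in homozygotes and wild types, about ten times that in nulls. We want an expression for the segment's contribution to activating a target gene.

The natural first move is to compare homozygotes with wild type and scale the difference to the null effect. A simple model shows when this is justified.

1. Write target expression as E = B + kPA. Here B is expression without the factor, P is protein abundance, A is activity per molecule, and k is a constant. This linear form is only an approximation, since real targets can saturate.

2. Set P and A to one in wild type, so that E(wild type) = B + k. In the null, E(null) = B.

3. Let the mutant have relative abundance R and relative activity a. Then E(mutant) = B + kRa.

4. The fraction of the null effect is F = [E(wild type) − E(mutant)]/[E(wild type) − E(null)], which reduces to 1 − Ra. The segment's contribution is 1 − a, so F measures it when R is one.

5. Consider how this could fail. Deleting a region that helps repress its own gene can push R to two or three. F then understates the loss, although it may remain clearly positive. In that case one breeds the deletion over a null and uses the genotype whose protein is nearest normal.

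6. Obtain R for these mice. Fluorescence is background plus a signal proportional to protein, so R = (mutant − null)/(wild type − null). The mutant and wild-type signals are equal and well above background, giving R = 1.

7. Substitute to obtain F = 1 − a. The progenitors share a stage, so an earlier null arrest is not inflating the denominator either.

The ordinary homozygote comparison is therefore right here, and no further cross is needed. Calculate F from normalized, unlogged expression for targets with a clear null effect, and estimate its uncertainty across replicate animals.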